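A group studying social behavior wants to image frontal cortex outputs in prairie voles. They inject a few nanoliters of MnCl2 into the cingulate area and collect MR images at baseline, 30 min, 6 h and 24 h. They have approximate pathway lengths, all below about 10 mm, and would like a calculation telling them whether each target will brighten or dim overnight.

Most people would start with t = L/v, length over speed, and call that the peak time. It gives only arrival. Borrowing v ≈ 5 mm/h from optic nerve puts every arrival within about two hours.

For what follows, let regional manganese C obey the simple balance

dC/dt = J(t) − kC,

where J is supply and k is the clearance rate constant. Signal rises only while J exceeds kC.

For a direct target, J is proportional to the source content at time t − L/v. Length merely shifts the curve by an hour or two. As the deposit empties, J collapses and the target fades, even in the brainstem.

Behind a heavily loaded relay, J follows the relay's content, so gains can outlast the deposit.

Thus predict an overnight fall in locus coeruleus and continued gains in the nearer pallidum and nigra, possibly supplied through striatum. Test the sign of E(24 h) − E(6 h), where E = 100 × (S(t)/S(30 min) − 1) and S is normalized regional intensity. These expectations come from limited mouse evidence, so pilot the vole timing and confirm that the source fades.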